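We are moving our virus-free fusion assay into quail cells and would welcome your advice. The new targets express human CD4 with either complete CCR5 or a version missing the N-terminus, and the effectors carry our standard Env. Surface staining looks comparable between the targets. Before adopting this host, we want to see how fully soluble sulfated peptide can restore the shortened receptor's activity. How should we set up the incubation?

Have 200 μM peptide present from first cell contact through a two-hour hold, as warm as possible without fusion, then leave it in for two hours at 37°C. Try 27°C for the shortened receptor, reserving about 18°C for complete CCR5, and confirm both limits in quail cells. Receptor engagement seems slow and dependent on bound peptide, so adding peptide late squanders the hold, while immediate warming probably lets Env inactivate first. Either can understate restorable activity severalfold. The supporting evidence is narrow, so include both shortcuts as controls.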